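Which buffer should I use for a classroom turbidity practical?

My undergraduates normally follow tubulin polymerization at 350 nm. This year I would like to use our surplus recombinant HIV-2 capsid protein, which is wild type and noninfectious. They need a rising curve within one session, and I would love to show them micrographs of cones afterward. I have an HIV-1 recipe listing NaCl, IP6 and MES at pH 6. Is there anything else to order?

Order potassium glutamate. HIV-2 capsid protein is particular about its anion, so expect flat traces in NaCl, even at 3 M with IP6. With 1 M glutamate replacing it, the cuvette should cloud in seconds to minutes. Include 1 mM IP6, work at 37 °C and add protein last, to 200 µM.

Also swap MES for 50 mM HEPES, pH 7.0, to get cones and tubes. Your pH 6 suits HIV-1 cones but would leave you showing mostly spheres.

Experience varies between groups, so rehearse with each salt and check a grid before class.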